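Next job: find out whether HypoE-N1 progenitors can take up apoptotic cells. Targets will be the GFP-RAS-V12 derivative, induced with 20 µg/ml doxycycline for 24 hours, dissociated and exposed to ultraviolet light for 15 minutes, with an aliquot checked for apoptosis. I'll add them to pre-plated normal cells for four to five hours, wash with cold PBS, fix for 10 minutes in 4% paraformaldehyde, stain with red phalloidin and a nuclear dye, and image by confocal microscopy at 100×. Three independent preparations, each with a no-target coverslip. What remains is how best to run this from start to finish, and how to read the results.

Run it as planned, collecting confocal z-stacks, and score uptake when a GFP-positive body with condensed chromatin lies inside a GFP-negative cell.

Plate normal cells subconfluently so that outlines are clear. Confirm target apoptosis with annexin V and a viability dye, then add a fixed ratio, roughly three to five targets per cell. After incubation, wash, fix, permeabilise briefly and stain. Image random fields at about 0.3 µm steps, setting the GFP threshold on the no-target coverslip.

A corpse lying above or beneath a cell could look internal in a projection, but optical sections at 100× readily place a body several micrometres wide. Require host actin around it in both orthogonal views, and record surface-bound targets and open cups separately.

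Count roughly 200 normal cells per preparation and report the percentage containing targets for each of the three. Enclosed bodies in all preparations, absent from no-target coverslips, show that the progenitors can engulf apoptotic cells. GFP fades in acidic phagosomes, so treat the percentage as a minimum.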